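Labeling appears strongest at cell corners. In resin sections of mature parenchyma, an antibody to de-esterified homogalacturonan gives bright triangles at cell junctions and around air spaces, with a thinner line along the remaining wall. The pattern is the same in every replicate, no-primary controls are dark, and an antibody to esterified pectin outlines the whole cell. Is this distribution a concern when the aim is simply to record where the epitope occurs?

No, this is the expected distribution. De-esterified homogalacturonan is typically concentrated in the middle lamella, at cell corners and in the lining of intercellular spaces, where calcium cross-linking helps hold cells together. Your consistent replicates, dark controls and contrasting esterified pectin pattern all support recording it as it stands.

For the final images, I would do the following:

1. Set the exposure so that the corners are just below saturation, and photograph the no-primary control at the same settings. If the thinner line is hard to see, add a longer exposure and label it as such.
2. Take a matching Calcofluor White or bright-field image so that readers can place the signal within the wall.
3. Describe the epitope as "detected most strongly at cell junctions and around intercellular spaces, with weaker labeling along the remaining wall." Brightness reflects accessibility and the amount of wall present as well as epitope concentration, so avoid converting it into pectin content.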